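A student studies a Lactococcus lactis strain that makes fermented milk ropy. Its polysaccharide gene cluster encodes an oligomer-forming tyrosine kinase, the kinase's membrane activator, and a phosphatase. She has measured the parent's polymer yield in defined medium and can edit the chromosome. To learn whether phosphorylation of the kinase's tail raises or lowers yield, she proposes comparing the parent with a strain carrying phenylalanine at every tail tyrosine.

Question 1. Why could her comparison give the wrong direction?

Answer. The substitution removes both a phosphorylation site and a hydroxyl that may fasten the tail to a neighboring subunit. Phosphorylation can release that fastening too. A protein carrying no tail phosphate could therefore act as though it were phosphorylated, and she would assign its yield to the wrong state. Phenylalanine is a reasonable stand-in only where the hydroxyl makes no important contact.

Question 2. What should she build, and how should she validate it?

Answer. She should retain every tail tyrosine. One strain gets alanine at the catalytic Walker A lysine, identified by alignment, which preserves a protein that export may need. Another loses the phosphatase gene. Serine substitution is an alternative only for phosphatases with a catalytic cysteine, and it need not equal deletion. A third strain carries both mutations.

She should blot for kinase abundance and phosphotyrosine. Signal in the phosphatase mutant that disappears in the double confirms inactivation. The parent is a poor reference because its phosphatase may keep phosphorylation undetectable.

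Question 3. How should she interpret the outcome?

Answer. She should measure polymer against the parent, since appearance can mask increases. Higher yield without kinase activity and lower yield without phosphatase indicates inhibition. The mirror image indicates stimulation. Lower yield in both could mean cycling, protein loss or impaired nucleotide binding. The double should match the inactive kinase if the phosphatase reverses this kinase's action.

Tail substitutions can then map residues, but they represent the unphosphorylated state only if they agree with the inactive kinase. Disagreement calls for sizing the oligomers by size-exclusion chromatography with light scattering, including phosphatase-treated wild type because recombinant protein may already be phosphorylated.

She should not presume a reversal, which comes from one organism and has an inferred mechanism. Nor can her three strains exclude other kinase targets.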